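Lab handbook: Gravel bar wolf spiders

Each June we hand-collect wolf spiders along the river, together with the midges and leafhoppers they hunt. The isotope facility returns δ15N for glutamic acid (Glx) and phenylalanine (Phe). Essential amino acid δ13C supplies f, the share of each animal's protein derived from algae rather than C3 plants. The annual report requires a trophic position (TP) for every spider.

1. Set the baseline as β = 3.4f − 8.4(1 − f), because algae and plants start with different Glx−Phe gaps.
2. Subtract 1.89‰ from each spider's Glx−Phe gap. Spiders apparently add only this much, and assuming the customary 7.64‰ understates TP by roughly 0.75.
3. Calculate TP = 2 + (reduced gap − β) / 7.64. The 2 counts the producer and the spider, while the fraction counts ordinary steps between them.
4. Confirm that spiders land about one level above their diet-weighted prey, because the spider constant remains provisional.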